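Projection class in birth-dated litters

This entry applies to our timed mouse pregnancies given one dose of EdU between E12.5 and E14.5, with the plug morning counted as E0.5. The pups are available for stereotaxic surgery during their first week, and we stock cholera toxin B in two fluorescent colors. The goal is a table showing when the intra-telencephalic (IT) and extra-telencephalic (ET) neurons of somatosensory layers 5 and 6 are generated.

The customary shortcut is to inject about 28 nl into the internal capsule or peduncle and treat every unlabeled neuron as IT. This chiefly captures E13.5 births and skips the E12.5 cohort, which is also non-callosal. Those cells become a false early IT wave that can reverse the birth order. Give IT neurons their own label instead.

1. Operate at P5. Many IT neurons have callosal axons only transiently, and waiting for maturity loses about two thirds of layer 6 labeling.
2. Target the corpus callosum itself, since cortical injections reach only some axons. Start 1.0 and 1.4 mm behind bregma and 0.5 mm lateral.
3. Deliver about 460 nl of 0.5% tracer per site across depths of 1.05–1.35 mm, at up to 9 nl per second. Saturation matters because missed IT cells inflate the ET count.
4. Inspect pilot brains two hours later and adjust coordinates until tracer stays within the tract, because spills can label other axons.
5. Add the second color subcortically in some pups, on the side to be counted. Double labeling should be almost absent, and callosal tracer should largely avoid CTIP2-positive cells.
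6. At P10, section the hemisphere opposite the callosal injection. Reject poor fills. A good one labels most upper-layer and layer 5A neurons and roughly 30% in layers 5B and 6.
7. For each layer and date, divide callosally labeled EdU-positive excitatory neurons by all EdU-positive excitatory neurons to obtain the IT fraction. Include E14.5, which supplies most layer 5 and about half of layer 6 IT neurons.
8. Treat negative cells as only presumptive ET, because deep-layer labeling may be incomplete. List cells lacking both colors separately and test them for TLE4, since their identity is unsettled.

These steps do not resolve ET subtypes or adult connections, and other areas require separate validation.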